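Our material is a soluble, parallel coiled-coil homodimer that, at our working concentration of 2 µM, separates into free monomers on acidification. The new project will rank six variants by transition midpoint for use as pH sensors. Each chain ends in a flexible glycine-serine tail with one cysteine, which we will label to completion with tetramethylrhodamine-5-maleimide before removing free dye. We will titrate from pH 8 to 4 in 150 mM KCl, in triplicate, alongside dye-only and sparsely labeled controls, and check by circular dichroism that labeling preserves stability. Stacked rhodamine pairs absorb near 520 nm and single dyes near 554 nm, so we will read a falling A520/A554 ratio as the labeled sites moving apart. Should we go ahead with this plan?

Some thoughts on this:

A parallel dimer puts both labeled tails at the same end, so the rhodamines can stack until the chains separate. Could stacking itself hold the chains together? Yes, any favorable contact confined to the dimer adds stability and could move the midpoint to lower pH. But the circular dichroism comparison tests for that, and all six variants carry the same flexible tail and dye, so a small contribution should affect them similarly.

Does the dye respond to acid on its own? Tetramethylrhodamine's absorbance is nearly constant across this range. Its carboxyl group protonates at around pH 3, so a slight change is possible at the bottom of the titration, where the dye-only and sparsely labeled controls would reveal it. The maleimide linkage can undergo ring opening near pH 8, but that leaves the dye attached and its chromophore intact.

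Might the salt encourage dyes on separated chains to keep stacking? Free rhodamines associate appreciably at hundreds of micromolar or above. At two to four micromolar dye, only about a percent or so should pair, even with some help from 150 mM KCl. Two dyes tethered within a few nanometers experience millimolar effective concentrations, so dissociation should produce a large contrast.

Is there enough absorbance to measure it? With an extinction coefficient near 80,000 per molar per centimeter, that much dye gives roughly 0.16 to 0.32 in a standard cuvette. That is comfortable for a spectrophotometer, and taking a ratio cancels dilution from added acid. The material is also known to form free monomers at this concentration, so I have no reason to suspect scattering aggregates or an acidic state that keeps the tails together.

I am confident that a falling A520/A554 ratio will report the labeled sites moving apart, and that the existing controls cover the realistic ways the ranking could be distorted. Go ahead as planned.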